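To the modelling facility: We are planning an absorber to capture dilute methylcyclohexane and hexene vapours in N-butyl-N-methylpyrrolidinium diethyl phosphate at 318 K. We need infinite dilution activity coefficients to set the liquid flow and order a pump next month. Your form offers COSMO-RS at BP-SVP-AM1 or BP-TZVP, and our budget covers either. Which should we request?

Thank you for explaining what the numbers are for. You are choosing between a quick method and a standard one, for a job where the size of the answer counts. The standard one feels safer, but when both pass their results to a simplified model of the physics, that model can dominate the error, and the upgrade may make agreement worse.

This is probably what happens with the COSMO-RS interaction model. For hydrocarbons in diethyl phosphate liquids, both levels tend to give low coefficients, with BP-TZVP further off, especially where the true value is large. Your vapours would look more soluble than they are. Since the minimum liquid flow scales with the coefficient, you could buy too small a pump.

Request BP-SVP-AM1, the cheapest level and usually the closest for these compounds. Going up to BP-TZVPD-FINE can overshoot cycloalkanes and alkenes four- to sixfold, and alkanes tenfold. We would choose it for alcohols, ketones or ethers, where it performs best.

Published experience is inconsistent, so please send any measurements for liquids with your anion. We will compare all three levels by solute family, on an ion-pair basis, and select the lowest root mean square logarithmic error. Before ordering, confirm that the design still works if the true coefficients are twice our predictions.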